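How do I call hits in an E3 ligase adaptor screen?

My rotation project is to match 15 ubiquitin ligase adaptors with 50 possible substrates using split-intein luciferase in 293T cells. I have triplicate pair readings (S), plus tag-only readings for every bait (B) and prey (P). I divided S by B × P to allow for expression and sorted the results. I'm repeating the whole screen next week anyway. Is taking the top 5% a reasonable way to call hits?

Best answer: Check the score before choosing a cutoff. Your ratio removes expression effects only if background is proportional to B × P, and in this assay it can climb much more slowly. If the log-log slope were two-thirds, for instance, division would roughly halve a pair's score for each tenfold increase in the product. Your top 5% could be crowded with poorly expressed non-binders.

In the repeat, add around 80 pairings with no reason to interact, from your lowest B × P to your highest. Bring in proteins outside the ubiquitin pathway, with their own tag-only controls.

Fit log10 S = a + b·log10(B × P) on those pairings alone, estimating both coefficients from your data. Then give every pair this score:

score = log10 S − a − b·log10(B × P)

Zero means ordinary background, and one means ten times background. Calling hits above the negatives' 95th percentile gives roughly 95% specificity, though you should verify that on negatives withheld from fitting. If b comes out near one, your original ordering was about right.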